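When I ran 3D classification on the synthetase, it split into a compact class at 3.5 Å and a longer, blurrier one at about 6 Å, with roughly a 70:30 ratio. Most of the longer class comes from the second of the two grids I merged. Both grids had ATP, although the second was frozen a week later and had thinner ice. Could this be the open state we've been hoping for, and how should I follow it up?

It could be, but my first bet is an artefact of the thinner ice. Thin ice can restrict orientations, which stretches and blurs a map along the dominant viewing direction. It can also damage particles at the air-water interface. A class that follows one grid needs both ruled out.

The quickest test is to inspect the long class's angular distribution and directional FSC. If the elongation lies along the dominant view and the worst-resolved direction, suspect smearing. Then fit the compact model as separate rigid domains, comparing both maps at 6 to 8 Å. A real opening should show intact domains rotating about a hinge, whereas smearing stretches every domain the same way, and damage leaves one weak or missing. If the sessions differed, also check pixel sizes and give each its own optics group.

Next, process each grid separately from ab initio, so that classification cannot simply sort by imaging conditions. Finding the same open shape independently in grid one would be strong evidence. A useful control is to refine compact particles selected to match the long class in number and viewing directions. If that map elongates too, you have your explanation.

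A real change remains possible, particularly if the protein sat with ATP for that week, since hydrolysis or ageing could shift the population. Check how it was stored, and run a gel and size exclusion for clipping or dissociation. You won't reliably identify the nucleotide at 6 Å.

For the next freeze, use one fresh prep and compare fresh Mg-ATP at 2 to 5 mM, no nucleotide, and a suitable nonhydrolysable analogue (AMPCPP if the enzyme releases pyrophosphate, AMPPNP if it releases phosphate). Collect across thin and thicker ice, adding 30 to 40 degrees of tilt if views are limited. If the long class follows the ligand regardless of ice thickness, collect more on that condition and use 3D variability analysis to map the opening.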